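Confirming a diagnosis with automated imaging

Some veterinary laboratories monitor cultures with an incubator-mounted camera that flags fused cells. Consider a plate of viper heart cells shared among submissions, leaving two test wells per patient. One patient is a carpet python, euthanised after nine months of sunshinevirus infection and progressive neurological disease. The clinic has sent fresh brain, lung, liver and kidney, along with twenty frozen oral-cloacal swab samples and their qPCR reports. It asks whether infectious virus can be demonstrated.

The result depends chiefly on the specimen, since a camera can detect only what grows. Brain is the intuitive choice, but in long-infected pythons it commonly bears lesions without yielding virus. Lung also performs poorly. Oral and cloacal shedding lasts for months, and a series of swabs allows the best date to be chosen.

Rank all twenty swabs by viral load, including the earliest, and assign the highest to the first well. Vortex and clarify the fluid, pass it through a 0.45 µm filter, and use medium with antibacterial and antifungal agents. For the second well, pool, homogenise and clarify liver and kidney. Passage roughly weekly and confirm flagged syncytia by supernatant qPCR, using material from uninfected snakes as controls. If neither well is positive, try another strong swab.

This order rests on few animals, and part of the swab's advantage comes from selection, so a lone terminal swab may do worse. A positive swab culture establishes infectious shedding on the collection date, but does not locate virus in the brain.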